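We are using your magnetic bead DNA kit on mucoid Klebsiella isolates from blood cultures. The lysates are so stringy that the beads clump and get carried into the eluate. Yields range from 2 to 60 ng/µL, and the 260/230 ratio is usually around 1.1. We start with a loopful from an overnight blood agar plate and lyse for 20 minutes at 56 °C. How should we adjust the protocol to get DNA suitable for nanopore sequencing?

The likeliest problem is too much capsule in the lysate, which traps the beads and carries wash salts into the eluate. Start with fewer cells and wash them before lysis.

1. Grow in LB at 37 °C to an OD600 of about 0.6 to 0.8, and harvest 1 mL.
2. Spin at 12,000 × g for 5 to 10 minutes, remove the slimy upper layer, and wash twice in PBS. The pellet may be loose.
3. Resuspend completely, then lyse with proteinase K at 56 °C for 45 to 60 minutes, including RNase A treatment. If it still strings, halve the input.
4. Add an extra ethanol-based wash, remove all residual liquid, and dry briefly without letting the beads crack.
5. Elute for 10 minutes at 37 °C, leave on the magnet for 5 minutes, and transfer with a wide-bore tip. Repeat the magnet step if beads remain.

Try your worst isolate at full, half and quarter input first. If purity improves as input falls, overloading is the cause. If it stays low with free-moving beads, suspect wash carryover and add a 0.8× SPRI cleanup. For isolates that remain gummy, use a CTAB and high-salt extraction.

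Aim for a 260/280 near 1.8 and a 260/230 of 2.0 to 2.2. Quantify by Qubit, and don't trust absorbance ratios below about 20 ng/µL.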